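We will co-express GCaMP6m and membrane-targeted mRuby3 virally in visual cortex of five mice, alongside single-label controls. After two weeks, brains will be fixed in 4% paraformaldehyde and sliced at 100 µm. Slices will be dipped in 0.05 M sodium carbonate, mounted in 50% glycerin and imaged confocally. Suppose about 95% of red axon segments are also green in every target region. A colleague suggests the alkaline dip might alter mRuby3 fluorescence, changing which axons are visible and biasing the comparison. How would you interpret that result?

The dip could matter if it hid a substantial group of red-only axons, because those form part of your denominator. However, carbonate at roughly pH 11 favours the deprotonated, fluorescent GCaMP chromophore, making it visible largely independently of calcium. mRuby3 has a low pKa and is already essentially fully fluorescent at neutral pH, so a brief dip should change it little. Even modest dimming would have limited effect: for true overlap of 70% to appear as 95%, nearly nine in ten red-only segments would have to vanish while the double-labelled ones stayed visible. That is implausible here.

Bleed-through or fixation autofluorescence could also make red axons look green, but this would have to affect a large share of segments. Your mRuby3-only controls, dipped and imaged identically, will reveal that directly.

With those controls clean, I would take the result at face value: GCaMP6m reaches about 95% of detectable mRuby3-labelled axon segments at two weeks, with no evident failure to reach any target examined. The dip is unlikely to bias that conclusion. This establishes the presence of the indicator, while its brightness and calcium responses in living axons would be separate measurements.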